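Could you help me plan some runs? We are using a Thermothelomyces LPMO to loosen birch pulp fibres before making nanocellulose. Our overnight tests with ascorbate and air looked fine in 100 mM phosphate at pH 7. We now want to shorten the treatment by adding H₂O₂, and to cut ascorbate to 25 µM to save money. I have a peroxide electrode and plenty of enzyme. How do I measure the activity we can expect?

Test the buffer first. Your overnight runs were probably limited by peroxide generation, which hides buffer effects. With added peroxide, phosphate can shorten the life of some LPMOs. It can also slow their copper reduction about tenfold, which costs product only when re-reduction cannot keep up. Low ascorbate and poorly accessible fibres make that plausible, although this dependence is inferred for phosphate.

Start by recording full electrode traces in phosphate, MOPS and Bis-Tris at the same pH and temperature. Use 100 µM ascorbate, 50–100 µM peroxide and enough dilution to resolve the opening slope. Keep that slope and total turnover as separate results. Where a trace stalls with peroxide left, add more enzyme, and read resumed consumption as inactivation.

Next, vary ascorbate from 25 to 800 µM, then vary pulp loading. If phosphate falls further behind as either drops, suspect limiting reduction. Be wary of high-ascorbate yields, because copper from damaged enzyme can generate extra peroxide.

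Choose your buffer from its performance at the ascorbate and pulp levels you will actually use.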